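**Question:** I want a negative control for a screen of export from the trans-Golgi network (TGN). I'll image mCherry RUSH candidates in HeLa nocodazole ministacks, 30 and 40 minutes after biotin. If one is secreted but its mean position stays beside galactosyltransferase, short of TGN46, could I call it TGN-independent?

**Best answer:** That mean pools molecules at different stages, and a strong shift in one group shrinks when combined with another that hasn't moved. Similarly, in an illusion using visible real and rubber hands, a wrong-sided rubber hand weakens ownership while duplicated touch persists, so averaging the ratings obscures the change.

Here, cis cargo, probably replenished from the ER, could mask cargo already in the TGN. Your negative control might use the very route you're screening.

Cis and TGN pools can average to a trans-Golgi position, though reports are mixed, so test each candidate. Chase for 60 minutes or longer, looking for TGN46 overlap. Look for separate cis and TGN peaks by immunogold electron microscopy at 30 minutes. Finally, give a soluble version a site for the TGN-enriched protease furin, and blot cells and medium. Reject the control if late overlap, TGN gold and fully cleaved secreted protein coincide.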